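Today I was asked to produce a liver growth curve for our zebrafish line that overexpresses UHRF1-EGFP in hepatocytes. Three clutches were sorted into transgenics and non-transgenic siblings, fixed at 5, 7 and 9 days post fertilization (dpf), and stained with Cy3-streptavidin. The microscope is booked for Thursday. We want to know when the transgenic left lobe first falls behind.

I need both channels on Thursday. UHRF1 livers lose streptavidin staining by 7 dpf while siblings keep it, so a Cy3 curve would exaggerate the deficit. At 5 dpf, when transgenics show both signals, I will trace their lobes independently in each channel. If exp(mean ln(EGFP area / Cy3 area)) has a tight interval near one, with no size trend, I will use EGFP for transgenics and Cy3 for siblings throughout. Otherwise I will measure sections. Later agreement remains an assumption, so some older livers get an anatomical check.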